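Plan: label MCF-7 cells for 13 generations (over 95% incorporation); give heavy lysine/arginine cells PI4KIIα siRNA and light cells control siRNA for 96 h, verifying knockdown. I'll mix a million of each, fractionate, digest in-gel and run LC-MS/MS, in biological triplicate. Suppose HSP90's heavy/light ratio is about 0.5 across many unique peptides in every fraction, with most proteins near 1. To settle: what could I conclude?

Let's write down what separates our two populations besides PI4KIIα: the isotope label, the amount of material contributed, and the siRNA sequence. Once we mix the cells, fractionation and digestion losses are shared, so those really do cancel.

The label deserves a look because incomplete incorporation and arginine-to-proline conversion both lower heavy/light ratios, and replicates with the same labelling would repeat that bias. But 5% residual light label only takes a true ratio of 1 to about 0.9. Conversion affects proline-containing peptides throughout the proteome, so it would not selectively halve many HSP90 peptides while leaving most proteins near 1. A label swap would be tidy confirmation, but our reading doesn't depend on it.

What about mixing by cell number? If knockdown made cells smaller, or we miscounted, we would need a twofold imbalance to explain HSP90, and the other proteins would shift with it. They haven't. Likewise, movement between compartments should raise the ratio somewhere as it falls elsewhere, and we see the same decrease in every fraction.

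That leaves the siRNA sequence. Verifying knockdown shows that we hit PI4KIIα, but not that we hit nothing else. The quiet background argues against broad toxicity, although a selective off-target effect remains possible. This bears on the cause of the decrease and leaves the measurement intact.

We can conclude that cells given PI4KIIα siRNA contain about half as much HSP90 as controls after 96 hours, a selective fall in abundance, with isoform-specific peptides telling us which HSP90 is affected. The likeliest explanation is that PI4KIIα helps maintain HSP90 levels, which a second siRNA or a resistant rescue construct would confirm. The ratio alone doesn't tell us whether synthesis fell or degradation rose, or whether the two proteins interact.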